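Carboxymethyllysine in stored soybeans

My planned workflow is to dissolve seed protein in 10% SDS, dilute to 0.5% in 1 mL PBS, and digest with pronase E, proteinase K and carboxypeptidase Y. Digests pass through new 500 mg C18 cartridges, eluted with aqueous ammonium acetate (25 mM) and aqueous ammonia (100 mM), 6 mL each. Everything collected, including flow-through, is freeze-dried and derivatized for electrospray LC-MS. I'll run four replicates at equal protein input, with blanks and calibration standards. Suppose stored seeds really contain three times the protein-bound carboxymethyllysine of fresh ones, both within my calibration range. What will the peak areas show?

Let's follow the SDS first, since breakthrough would suppress electrospray and a detergent-coated bed could retain amino acids. One millilitre at 0.5% gives us 5 mg, or about 17 µmol. A 500 mg C18 cartridge holds very roughly 25 mg of a well-retained compound, so we are at about a fifth of capacity. Our eluents contain no organic solvent, so the dodecyl chains should stay bound, and new cartridges prevent accumulation between samples.

Could that bound sulfate hold back carboxymethyllysine by cation exchange? At neutral pH our analyte has roughly no net charge, and in ammonia it becomes negative. We also pass 150 µmol of ammonium acetate and 600 µmol of ammonia over at most 17 µmol of sites. Since we pool everything, shifting the analyte between fractions costs us nothing.

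Next we ask whether the digestion or the derivatization runs short. Diluting to 0.5% SDS brings us to conditions that proteinase K tolerates well and in which pronase retains useful activity. Release may be somewhat incomplete, especially from cross-linked aged protein, but to erase the difference, recovery from stored seeds would have to fall to a third of that from fresh seeds. That is unlikely for solubilized protein. The eluents' ammonia could consume an amine-reactive reagent, but freeze-drying removes the free ammonia and most of the ammonium acetate. With thorough drying and the usual reagent excess, the remainder should be minor and similar across samples. Equal protein input also gives us similar matrices, while LC separates the PBS salts from the derivative.

We should therefore see blank-corrected carboxymethyllysine peak areas about three times as large for stored seeds as for fresh ones. Shared losses may lower both signals, but the workflow should preserve their ratio.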